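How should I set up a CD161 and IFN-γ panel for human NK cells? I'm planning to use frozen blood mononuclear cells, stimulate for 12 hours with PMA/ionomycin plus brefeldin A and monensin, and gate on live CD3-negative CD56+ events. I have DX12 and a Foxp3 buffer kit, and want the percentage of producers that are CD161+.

**Best answer:** Be careful about defining a population by a surface receptor after activating it. Changes in a cell's condition can push such a receptor below detection while the cell carries on working. In tumours, some T cells escape receptor-binding probes yet still produce cytokine, probably because they cannot bind the probe stably.

If your NK cells similarly escape anti-CD161, your percentage will be too low. That happens in human CD8+ T cells under this stimulation, apparently through internalization, and staining after permeabilization restores at least some signal. For NK cells it's only a suspicion, so run a pilot.

Split stimulated and resting cells. Give half of each DX12 before fixation, and give the rest DX12 with anti-IFN-γ after permeabilization and Fc blocking, for 30 minutes at 4°C. Check that the resting frequencies roughly match. If stimulation lowers the surface count and the later stain narrows that gap, keep DX12 in your intracellular cocktail.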